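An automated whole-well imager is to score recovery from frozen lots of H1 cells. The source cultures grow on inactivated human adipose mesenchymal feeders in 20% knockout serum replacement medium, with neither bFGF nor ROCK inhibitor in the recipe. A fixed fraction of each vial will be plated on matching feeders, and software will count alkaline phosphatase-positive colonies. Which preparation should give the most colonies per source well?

Let a source well yield N pieces, whether cells or clumps. A fraction s survives harvesting and freezing, a fraction f is plated, and each plated survivor founds an undifferentiated colony with probability p. While colonies remain separate, the expected count is approximately

C = N × s × f × p.

With one well per vial, C/f is therefore the yield per source well.

The traditional case for clumps concerns the prospects of each piece, but the imager records the whole product. In these cultures that product is larger for Accutase single cells than for scraped collagenase clumps. Greater N, more even cryoprotectant uptake or escape from scraping damage might be responsible, and C alone cannot distinguish them.

Now hold the single-cell harvest and f constant. Raising bFGF towards 4 ng/ml after thawing lowers C, so the usual supplement should be left out too.

The procedure follows. Verify markers and karyotype before freezing and after recovery. Dissociate with Accutase, freeze one well per vial, thaw onto mesenchymal feeders without bFGF, and image by day 12, before colonies touch.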